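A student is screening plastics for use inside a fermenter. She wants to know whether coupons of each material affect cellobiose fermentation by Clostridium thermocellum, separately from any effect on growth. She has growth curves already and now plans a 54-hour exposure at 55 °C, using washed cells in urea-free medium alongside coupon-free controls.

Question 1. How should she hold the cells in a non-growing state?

She should limit sulfur and keep urea, omitting sodium sulfate and cutting cysteine to 0.01 g/L. Timing starts once OD plateaus, after about one doubling. Evidence is limited, so her controls must confirm lasting activity.

Question 2. Why change her plan?

Without nitrogen, even controls would stall after about a day with half their cellobiose left, possibly for lack of enzyme-activating ammonium. That could hide slow effects of the plastics.

Question 3. What should she compare?

She should compare yields and rates based on moles of cellobiose consumed minus half the moles of glucose released, using matching intervals because rates fall quickly at 55 °C.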